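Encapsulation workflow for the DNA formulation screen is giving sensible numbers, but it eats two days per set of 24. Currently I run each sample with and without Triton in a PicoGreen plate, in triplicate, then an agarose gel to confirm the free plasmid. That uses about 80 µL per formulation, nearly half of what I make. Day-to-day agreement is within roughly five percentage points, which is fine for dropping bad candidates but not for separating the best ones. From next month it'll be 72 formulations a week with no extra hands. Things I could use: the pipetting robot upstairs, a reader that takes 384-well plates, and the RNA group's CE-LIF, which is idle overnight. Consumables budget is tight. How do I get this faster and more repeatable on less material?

I would move PicoGreen to 384-well plates on the robot, drop the routine gel and use overnight CE only for the finalists. That should handle 72 formulations in about a day, using 5–10 µL each.

Dilute 5 µL of each formulation in TE to about 0.5 µg/mL total DNA. Dispense 10 µL into black plates, add 10 µL of TE or 1% Triton X-100, and incubate sealed for 10 minutes at 37 °C. Cool, add 20 µL of 1:200 PicoGreen, spin briefly and read after five minutes in the dark. Triplicates for 36 formulations take 216 wells, so two plates cover the week with room for controls and use about a fifth of the dye per well of a standard 200 µL assay.

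Put standard curves with and without Triton on every plate, since detergent changes the signal. Include one reference formulation too, to show whether variation comes from the assay or the preps. Much of your scatter probably comes from dilution, timing and bubbles, so use one DNA standard stock, fix the timing and dispense Triton slowly. Check once that more Triton or longer incubation does not raise the total signal, and avoid pipetting less than about 5 µL on the robot until you have tested it.

For the best eight to twelve, rank on percentage free DNA, since 3% versus 6% is a twofold difference. Run them on CE with SYBR Green, intact and lysed, against plasmid standards. The RNA group's settings may not transfer, because free plasmid can overlap the particles under normal polarity with pressure. Start with a dynamic neutral coating and reversed polarity, about −10 kV with 0.6 psi forward pressure, which should bring free DNA out first. Even at 30 minutes per injection, the set fits in a night. Use your own capillary to keep RNases out of the RNA group's work, confirm spike recovery and repeatability before trusting the ranking, and repeat the reference through the sequence to catch drift.

Before switching, run one existing set of 24 both ways. If robot access is awkward, a multichannel pipette gives most of the savings. Remake the finalists independently before choosing, because batch variation may exceed the gaps between them, and let transfection break any ties.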